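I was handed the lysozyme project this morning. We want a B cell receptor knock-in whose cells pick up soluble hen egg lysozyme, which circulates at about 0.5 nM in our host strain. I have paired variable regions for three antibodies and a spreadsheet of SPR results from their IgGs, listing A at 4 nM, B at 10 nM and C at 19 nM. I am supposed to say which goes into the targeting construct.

My first impulse is A, since concentration/(concentration + KD) gives it about 11% occupancy. But that KD describes soluble IgG, and our mouse will depend on membrane IgM. Lysozyme being monomeric doesn't guarantee that the order carries over. C could hold on much longer at the cell surface. I can't assume it will, since such reversals are thinly documented, so I have to measure.

I need all three expressed in B cells, alongside a nonbinder, and compared within one tight gate of Fab-stained surface immunoglobulin. I'll titrate singly biotinylated lysozyme from below 0.5 nM to saturation. Then I'll repeat with plain lysozyme and a noncompeting detection antibody, keeping washes short and identical. Subtracting background and dividing by the saturated signal gives me occupancy.

For retention, I'll chase labeled lysozyme with excess unlabeled protein, fit background + amplitude × exp(−koff × t), and take 0.693/koff as the half-life.

The construct gets whichever receptor is fullest around 0.5 nM, with half-life as support. If that contradicts the spreadsheet, I go with the cells.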